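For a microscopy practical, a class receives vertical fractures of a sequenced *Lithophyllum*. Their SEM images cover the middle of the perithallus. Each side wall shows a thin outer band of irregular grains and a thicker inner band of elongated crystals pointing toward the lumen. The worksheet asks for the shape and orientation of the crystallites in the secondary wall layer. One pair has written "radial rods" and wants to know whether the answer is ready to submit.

**Question 1. For which task could images from this tissue mislead the class?**

They could mislead anyone classifying the primary crystallites in the outermost layer. In *Lithophyllum*, these often seem granular in the perithallus while forming regular rhomboids in the hypothallus. That task calls for basal cells or cells overgrowing an old conceptacle. Not every laboratory finds this contrast, so test it by viewing both tissues in a reference specimen before relying on it.

**Question 2. Does the worksheet set that task?**

No, it asks about the secondary layer. The misleading appearance concerns primary crystallites, which the pair are not scoring. The secondary rods form a separate band and are plainly visible in their images, so there is no reason to search for another tissue.

**Question 3. How should the pair finish?**

They should confirm in several cells that the rods stand roughly perpendicular to the cell outline, like spokes. They can then mark the band on an image, add a scale bar and the tissue name, and submit "radial rods" as written.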